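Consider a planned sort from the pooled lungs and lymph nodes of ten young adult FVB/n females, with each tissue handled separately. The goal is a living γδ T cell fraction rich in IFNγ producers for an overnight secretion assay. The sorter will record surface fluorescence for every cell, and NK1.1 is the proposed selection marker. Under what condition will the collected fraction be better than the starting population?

A sorted fraction arises when cells bind enough antibody to cross a threshold. Let p be the starting proportion of IFNγ producers, a their chance of crossing, and b that chance for other γδ T cells. The collected proportion is

q = pa / [pa + (1 − p)b].

Thus q exceeds p only when a exceeds b. In C57BL/6J, NK1.1 favors CD27⁺, IFNγ-biased cells, which suits this condition. In FVB/n, on evidence from one colony, it favors CD27⁻, IL-17-biased cells, so q probably falls below p.

The molecular reason is unresolved. The same receptor might occupy different cells, or PK136 might recognize a related receptor in FVB/n. The formula depends only on which cells stain, so both explanations lead to the same action.

Estimate p and q in each tissue by stimulating pilot cells for three hours with PMA, ionomycin and brefeldin A, then co-staining NK1.1, CD27, IFNγ and IL-17A. Require q > p for IFNγ and the opposite for IL-17A. This tests enrichment without settling the mechanism. Actual purity and recovery from CD27 sorting are unestablished, but if CD27 meets both conditions, try that sort with the NK1.1 gate removed.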